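A measurement that pools several contributions exaggerates any one to which it is wholly assigned, and a blank removes only what it reproduces. For instance, X-ray estimates of metal bound to aggregated peptide can come out far too high, even after a matched salt solution is subtracted. The aggregates probably accumulate extra salt, which the blank, having no aggregates, cannot imitate.

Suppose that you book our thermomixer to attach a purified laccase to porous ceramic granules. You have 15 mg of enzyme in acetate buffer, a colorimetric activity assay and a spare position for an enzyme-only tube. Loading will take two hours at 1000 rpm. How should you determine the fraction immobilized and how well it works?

The convenient readout, activity missing from solution, also pools contributions, and its control omits the solid, so any additional loss caused by the solid goes uncorrected. Inactivated laccase would be scored as attached, just as the salt is scored as bound metal. You would overrate the granules' binding and underrate the enzyme on them.

Agitation with a carrier can inactivate dissolved enzyme that is entirely stable when shaken alone. Errors can reach about twofold for glycosyltransferases on cellulose, though your combination needs its own check. We recommend measuring protein and activity before loading and in the supernatant plus rinses. Blank with granule-shaken buffer and look for precipitate. Binding alone should leave specific activity unchanged. Report yield as the fraction of protein removed, and effectiveness as granule activity divided by (protein removed × initial specific activity).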